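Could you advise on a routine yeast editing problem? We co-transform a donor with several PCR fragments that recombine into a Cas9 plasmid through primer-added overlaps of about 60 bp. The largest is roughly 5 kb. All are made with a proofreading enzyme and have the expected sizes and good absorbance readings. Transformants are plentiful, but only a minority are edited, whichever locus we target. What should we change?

Most people would redesign the guides, but that cannot help cells that never acquired Cas9. A long amplicon may lack its terminal overlaps while looking normal on a gel, and yeast can close a selectable plasmid without it.

Re-amplify each purified, diluted fragment with primers of about 20 nucleotides matching its extreme ends. Avoid the tailed primers, since they restore whatever is missing. Run a water control and, if available, a correctly assembled plasmid. A fragment that fails while the plasmid amplifies is suspect, whereas failure of both means the assay needs work. Passing proves only that some copies are whole.

Make a suspect fragment again from the original template with a different polymerase, such as PrimeSTAR GXL, even if its fidelity is lower. Once it passes, transform about 50 fmol per plasmid fragment with 500–1000 ng per donor fragment.

Support for this explanation is limited, so compare the edited fraction before and after. Check all plasmid junctions by PCR in unedited colonies, and sequence any plasmid you will reuse.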